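Would you trust a tube of plasma simply because it had never been thawed? Even at −80°C, a protein called apolipoprotein F drifts away from its cholesterol-carrying particles over many months, until they seem scarcely to have held any. Leaving a sample undisturbed doesn't stop its contents from changing, which brings me to your plan.

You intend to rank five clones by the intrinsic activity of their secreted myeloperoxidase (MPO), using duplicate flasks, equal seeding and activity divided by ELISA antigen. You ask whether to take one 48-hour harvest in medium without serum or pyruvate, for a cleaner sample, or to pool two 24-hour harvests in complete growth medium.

Either way, your flask doubles as a storage tube, and a warm one. Where the plasma loses bound protein, you will lose working enzyme, because cells and light-exposed medium produce hydrogen peroxide, which irreversibly inactivates MPO. The ELISA counts it regardless, and the loss varies between clones, so your best enzyme could finish last. In plasma, the released protein forms a separate peak that can be added back. Your assays can't tell damaged MPO from MPO that never worked, so you need prevention.

Choose the daily harvests. They shorten exposure, and serum and pyruvate probably help by scavenging peroxide, but you must also add catalase during culture. Shield the flasks from light, begin around 0.5 µM, and settle on one dose at which all five ratios have stopped climbing. Supplement each harvest with 50 nM catalase before freezing. Then capture the MPO with plate-bound antibody, and wash off both catalase and serum before you measure activity.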